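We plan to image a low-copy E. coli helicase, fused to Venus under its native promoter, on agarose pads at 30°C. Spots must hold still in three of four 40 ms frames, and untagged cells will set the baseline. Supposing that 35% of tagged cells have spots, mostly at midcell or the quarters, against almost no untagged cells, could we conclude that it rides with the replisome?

Best answer: Your baseline removes two things at once, so the one you care about inherits the effects of both. Transport assays have this trouble. Withdrawing calcium can stop uptake into charged lipid vesicles, probably because the membranes need divalent ions. Magnesium serves equally well, yet the transporter looks calcium-regulated.

Here, the helicase gets the credit for anything Venus does, which could be your entire signal. Unfused Venus at low expression can produce seemingly fixed spots in roughly 30% of cells. Position won't help, since midcell and quarter windows can cover most of the nucleoid.

Not every lab sees this, so check by expressing Venus alone from the helicase's transcription and translation signals. Look for an excess across independent experiments, distrusting gaps of a few points. That excess should disappear in non-replicating cells if it depends on forks. If there is none, report binding as undetected, at a limit calibrated with tagged HolA (one copy) and DnaX (several).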